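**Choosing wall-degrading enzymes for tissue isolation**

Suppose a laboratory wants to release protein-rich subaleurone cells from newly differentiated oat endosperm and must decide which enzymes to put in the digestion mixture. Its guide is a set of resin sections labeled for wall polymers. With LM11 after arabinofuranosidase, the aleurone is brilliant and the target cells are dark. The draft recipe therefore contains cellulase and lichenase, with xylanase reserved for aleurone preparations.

The recipe is only as reliable as the wall map behind it. Subaleurone xylan in oat remains largely hidden from LM11 after arabinose removal, but labels strongly following alkali, most likely because acetyl groups are lost. The draft thus overlooks a polymer present in the target walls.

Remap before choosing enzymes. Sections are swollen for 30 minutes in 2 M urea, rinsed, and exposed to NaOH. A starting condition of 0.1 M for 30–60 minutes at room temperature is adjusted to the least severe that gives plateau labeling and sound sections. After washing to neutrality and 30 minutes in 1% BSA, they receive LM11 for an hour at room temperature and overnight at 4 °C, followed by secondary antibody. Adjacent enzyme-treated and buffer-treated sections are imaged identically. Xylanase and wheat arabinoxylan competition controls should both be blank.

If the target walls now label, xylanase belongs in the pilot digestions. Its dose must be found from cell release, because fluorescence gives neither the amount of xylan nor its digestibility in untreated tissue.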